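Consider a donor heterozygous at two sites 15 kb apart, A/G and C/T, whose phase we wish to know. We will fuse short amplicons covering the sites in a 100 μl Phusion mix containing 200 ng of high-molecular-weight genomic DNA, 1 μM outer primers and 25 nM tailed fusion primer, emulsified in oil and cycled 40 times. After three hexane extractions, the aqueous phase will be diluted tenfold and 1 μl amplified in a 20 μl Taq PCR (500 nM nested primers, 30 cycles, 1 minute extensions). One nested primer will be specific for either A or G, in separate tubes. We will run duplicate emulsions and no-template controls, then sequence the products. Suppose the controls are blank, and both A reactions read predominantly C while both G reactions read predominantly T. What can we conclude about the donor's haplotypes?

I'll follow one chromosomal fragment through the procedure. It first has to survive pipetting and emulsification with both sites attached. Some molecules will break within the 15 kb, but high-molecular-weight DNA should leave many intact. Once a fragment is enclosed, heat-induced breakage matters little, because the pieces stay together and only the short amplicons need copying.

Could it have a neighbour from the other homologue? I estimate about 60,000 haploid genomes in 200 ng. Droplets of roughly 5 to 10 μm would number from hundreds of millions to over a billion, so sharing would be rare. My fragment therefore spends 40 cycles making fusions that record its own phase.

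Then hexane breaks the emulsion, and those products meet everyone else's, including unfused strands and leftover primers. This is where I would worry about new partnerships, which no-template controls would not reveal. However, the material is diluted 200-fold overall, leaving outer primers at no more than about 5 nM and fusion primer at about 0.1 nM, against 500 nM nested primers. Completed fusions amplify immediately, whereas unfused strands must first find a partner. One minute is also ample for Taq to finish a short product, which limits template switching.

Some late chimeras or allele-specific mispriming could still occur, but I would expect them to push both tubes towards the same C/T mixture. A general amplification bias would favour the same base in both. To reverse the answer, wrong joins would have to outnumber correct ones in opposite directions in the two reactions, in both emulsions, and I see no plausible mechanism for that.

I conclude that the donor's haplotypes are A–C and G–T. Minor peaks of the other base are compatible with a little background joining or mispriming and do not change that assignment.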